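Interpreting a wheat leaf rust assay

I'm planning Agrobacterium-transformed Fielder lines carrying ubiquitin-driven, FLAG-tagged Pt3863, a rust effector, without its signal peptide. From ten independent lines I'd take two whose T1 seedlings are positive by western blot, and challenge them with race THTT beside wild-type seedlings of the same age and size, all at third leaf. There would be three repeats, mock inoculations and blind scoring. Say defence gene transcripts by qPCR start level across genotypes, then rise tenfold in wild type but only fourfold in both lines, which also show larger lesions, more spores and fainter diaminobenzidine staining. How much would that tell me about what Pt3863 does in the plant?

The ubiquitin promoter keeps Pt3863 on throughout development, so the first question is whether these plants are simply unhealthy before the rust arrives. For that to explain your result, you would expect stunting, delayed growth or disturbed resting defences. Your seedlings match in age, size and leaf stage, and their defence transcripts start level, with the gap opening only after challenge. General weakness is therefore an unlikely explanation, and agreement between two independent lines makes an insertion or tissue culture effect unlikely too.

You would have good evidence that Pt3863 can suppress inducible wheat defences and increase susceptibility to THTT. Fourfold rather than tenfold induction indicates a dampened transcriptional response, fainter diaminobenzidine staining indicates less hydrogen peroxide accumulation, and larger lesions with more spores show that the fungus benefits. Because the protein lacks its signal peptide, the result also points to activity inside host cells.

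That supports a role as an immune-suppressing virulence effector. Identifying its host target, and learning whether the rust needs it for full virulence, would be the next stage.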